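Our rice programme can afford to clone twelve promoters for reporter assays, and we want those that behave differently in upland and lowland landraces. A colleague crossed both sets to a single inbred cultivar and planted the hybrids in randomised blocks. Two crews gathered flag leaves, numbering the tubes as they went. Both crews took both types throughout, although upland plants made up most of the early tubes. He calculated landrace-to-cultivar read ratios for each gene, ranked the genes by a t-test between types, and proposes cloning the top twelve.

Hold the cloning until the ranking accounts for collection order. The t-test assumes that two alleles in one cell respond identically to a changing day. When one responds more strongly, their ratio drifts. Ninety minutes outdoors can be enough to move hundreds of genes, so a shortlist of twelve could easily include promoters chosen only because upland leaves were cut earlier.

Begin with sound counts. Identify SNPs in parental DNA, phase them against the cultivar, and remove reads whose mapping changes when their alleles are swapped. Within each sample, require both alleles, ten or more reads and an absolute log2 ratio under two, which sacrifices some real extremes. Let each assignable read count once per gene.

Next, recover order from the tube numbers and plot type against it for each crew. The types overlap here, which makes adjustment possible. Had one been finished before the other began, the ranking would be confounded and fresh leaves would be needed.

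Fit every gene using precision weights:

log2(landrace count/cultivar count) = type + block + crew + cubic polynomial of order within crew.

Include design covariates such as latitude of origin, and use a simpler curve if a crew took few samples. Tabulate the number of order-responsive genes beside the number differing by type. Then compare each candidate's adjusted and unadjusted effects. For linear drift, the unadjusted bias is the slope multiplied by the gap between the types' mean collection times. It can hide good candidates as well as promote false ones.

Verify that log ratios fall roughly symmetrically around zero in each sample, vary beyond counting noise, and match best between siblings sharing haplotypes. Passing does not exclude confounding.

Choose the twelve from the adjusted ranking, as candidates for cis differences in flag leaves under these conditions. Next season, plant the types in adjacent pairs within blocks, alternate their collection, and log order, time, crew and position.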